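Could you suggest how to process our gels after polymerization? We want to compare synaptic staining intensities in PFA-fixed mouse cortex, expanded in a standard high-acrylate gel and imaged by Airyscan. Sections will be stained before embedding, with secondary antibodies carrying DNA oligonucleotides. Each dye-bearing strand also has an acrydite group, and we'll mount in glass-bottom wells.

With intensity measurements, I first ask whether softening could sever the label's only connection to the gel. That can happen when the connection runs through protein, as it does for HaloTag dyes. It is why lightly anchored HaloTag brain sections in a high-acrylamide, low-acrylate gel are taken to twofold with just three hour-long water washes. Labs differ on how well that works, so check one section if you ever use it.

Your dye has a connection of its own. Acrydite joins the growing polymer, so the fluorophore is held through DNA, which a protease doesn't cut. Once the gel sets, the antibody is dispensable.

Go ahead in the usual way. Digest with proteinase K, wash in water until the gel stops growing, then mount and image.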